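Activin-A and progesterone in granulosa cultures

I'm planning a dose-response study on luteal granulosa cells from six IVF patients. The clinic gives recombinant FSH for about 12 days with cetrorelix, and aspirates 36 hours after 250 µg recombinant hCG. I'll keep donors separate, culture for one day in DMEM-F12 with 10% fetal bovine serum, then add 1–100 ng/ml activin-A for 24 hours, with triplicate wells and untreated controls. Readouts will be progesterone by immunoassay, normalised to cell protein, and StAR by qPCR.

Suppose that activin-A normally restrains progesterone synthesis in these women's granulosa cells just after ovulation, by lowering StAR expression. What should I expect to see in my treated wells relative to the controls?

If I imagine these wells showing nothing despite a real effect in the women, I first suspect the cells' history, which untreated controls would share. Could the hCG trigger have pushed them past the stage of interest? It stands in for the LH surge, and aspiration at 36 hours falls just before ovulation. After one or two days in culture, these are early luteinising cells, close to the stage in the hypothesis. Stimulation may alter their sensitivity, but I see no reason for it to abolish activin signalling, and cetrorelix acts mainly at the pituitary.

Next I wonder whether the added activin would reach its receptors. Serum and the cells both supply follistatin, which could neutralise much of a 1 ng/ml dose. Neutralising 100 ng/ml would take roughly a few hundred ng/ml of follistatin, which is unlikely in fresh medium over one day. It should mainly shift the curve to the right. Conversely, endogenous activin could already be saturating the pathway, but that same follistatin, together with the cells' inhibin, makes this unlikely.

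I would therefore expect a dose-dependent fall in both StAR mRNA and progesterone per unit protein relative to each donor's controls, with little change at 1 ng/ml and the clearest reduction at roughly 10–100 ng/ml. Suppression should be partial, and progesterone may fall less than the transcript because existing StAR keeps working during the early hours. Changing the medium at dosing will keep the first day's progesterone from diluting the difference.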